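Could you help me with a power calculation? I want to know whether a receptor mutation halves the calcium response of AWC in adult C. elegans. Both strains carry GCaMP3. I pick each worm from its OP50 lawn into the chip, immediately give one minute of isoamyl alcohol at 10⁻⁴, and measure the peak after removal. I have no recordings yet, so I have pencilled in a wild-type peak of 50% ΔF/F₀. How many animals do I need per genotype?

Starve the worms on a food-free plate first, and base your calculation on that condition. Straight from food, expect wild type to average near zero, because feeding can effectively switch this response off. No sample size will reveal the halving of an absent peak.

Results are mixed across laboratories and the necessary interval is unknown, so check on your own rig:

1. Image separate groups of at least ten adults after 0, 15, 30, 60 and 120 minutes off food, counting time in the chip.
2. Calculate ΔF/F₀ = (F − F₀)/F₀ from a fixed baseline window. Include buffer-only switches, since noise yields positive peaks and longer starvation may add spontaneous transients.
3. Choose the shortest interval giving reliable responses, and match it across genotypes.
4. Take the standard deviation s of those peaks, and set d to half the mean response above buffer. For 80% power at a two-sided 5% level, use about 16s²/d² animals per group, and at least ten.

Test both genotypes fed as well, since a mutation can remove feeding-state control, as loss of CMK-1 does.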